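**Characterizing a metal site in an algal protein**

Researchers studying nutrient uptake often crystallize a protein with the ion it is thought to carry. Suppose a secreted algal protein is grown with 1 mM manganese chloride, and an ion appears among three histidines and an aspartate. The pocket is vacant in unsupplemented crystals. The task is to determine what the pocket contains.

The salt that causes a site to fill need not supply its main occupant. Zinc generally binds histidines and carboxylates more strongly than manganese, and traces can enter with reagents, vessels or the protein. How often it intrudes is not established, so each site must be tested.

An element's anomalous scattering, f″, rises sharply at its absorption edge. Examining only the manganese edge is insufficient, however, because a pocket shared equally with zinc still roughly triples its signal there. The deciding measurement is made at the competitor's edge.

First, obtain X-ray emission spectra at about 12 keV from supplemented and unsupplemented crystals. These identify candidates without locating them. Scan the edge of each, and of zinc in every case.

Second, collect low-dose diffraction data from one crystal on either side of every edge. Suitable energies are 6.50 and 6.60 keV for manganese, 9.60 and 9.70 keV for zinc, and 7.07 and 7.17 keV if iron is detected.

Third, calculate anomalous difference maps using one set of phases and one resolution limit. Heights in σ reflect each dataset's noise, so well-ordered sulfurs serve as an internal standard:

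A = f″(S) × site peak / mean sulfur peak.

Here f″(S) is about 0.8 electrons near the manganese edge and 0.4 near the zinc edge.

Fourth, solve A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn) for the occupancies q. Each metal's f″ climbs from about 0.5 to 3.9 at its own edge while the other's barely changes, so its occupancy is the increase in A divided by 3.4. Faint sulfur peaks and differing B-factors limit the precision.

Jumps at both edges indicate a mixture. A single-metal assignment remains provisional until adequate data show no jump for the competitors.

Finally, co-crystallize with 10 µM ZnCl₂ added to the manganese and verify that the relative zinc signal grows. Stay within one crystal form, since packing affects binding, and avoid millimolar zinc, which may cause precipitation. The analysis reveals neither where any zinc originated nor which metal the protein carries in the living alga.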